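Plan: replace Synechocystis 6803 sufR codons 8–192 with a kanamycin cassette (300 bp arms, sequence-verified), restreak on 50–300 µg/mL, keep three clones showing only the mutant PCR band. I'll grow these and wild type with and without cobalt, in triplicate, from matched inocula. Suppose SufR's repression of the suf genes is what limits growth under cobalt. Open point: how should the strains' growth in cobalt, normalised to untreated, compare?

Because Synechocystis carries many chromosome copies, I first considered whether a few wild-type ones could survive your selection. Kanamycin selects for the cassette, and does not itself force loss of the last intact copy. However, even one copy in ten or twenty should normally give a PCR band, especially if the wild-type product is the shorter one. To erase the phenotype, copies below detection would have to supply near-normal repression across most of the population, in all three clones. That is unlikely, and under your premise cobalt would favour cells lacking them.

The cassette also brings a promoter and replaces DNA near the divergently transcribed sufBCDS operon. Your deletion lies within the sufR coding sequence and leaves the intergenic region intact, so I would not expect it to disable suf expression. Any readthrough towards the operon would most likely add to derepression. That could matter for assigning the mechanism, but is unlikely to reverse the comparison.

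Kanamycin itself could burden even resistant cells if kept at 300 µg/mL during the assay. Segregated clones no longer need it, so preculture and test every strain in the same antibiotic-free medium. Carryover from the plates will then be negligible, and normalising to untreated growth will account for a modest baseline cost of the deletion.

On your premise, all three mutants should retain a larger fraction of their untreated growth in cobalt than wild type does. Cobalt interferes with iron–sulfur cluster assembly, and removing SufR should raise the capacity to replace damaged clusters. Expect the clearest difference in exponential growth rates at a dose that partly inhibits wild type. The rescue need not be complete, since cobalt has other targets.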